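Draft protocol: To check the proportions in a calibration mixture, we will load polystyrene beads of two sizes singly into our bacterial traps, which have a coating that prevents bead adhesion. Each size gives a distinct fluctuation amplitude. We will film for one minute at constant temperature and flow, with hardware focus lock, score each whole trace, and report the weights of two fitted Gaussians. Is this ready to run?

Comments: Focus drift would be most people's first concern, but the lock takes care of it.

Reading two peaks as two types can mislead when one object can produce either signal for long periods. Motile bacteria do that in these traps, so swimmers in a slow spell get counted as slow cells. It takes an object with states to switch between. These beads have no motor and cannot stick, and their sizes are fixed, so each has a steady fluctuation amplitude. The protocol can run as written.

1. Record the singly occupied traps and an empty one for a minute.
2. Divide each whole trace's standard deviation by the empty trap's.
3. Fit two Gaussians and report their weights as the proportions of the two sizes among trapped beads.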